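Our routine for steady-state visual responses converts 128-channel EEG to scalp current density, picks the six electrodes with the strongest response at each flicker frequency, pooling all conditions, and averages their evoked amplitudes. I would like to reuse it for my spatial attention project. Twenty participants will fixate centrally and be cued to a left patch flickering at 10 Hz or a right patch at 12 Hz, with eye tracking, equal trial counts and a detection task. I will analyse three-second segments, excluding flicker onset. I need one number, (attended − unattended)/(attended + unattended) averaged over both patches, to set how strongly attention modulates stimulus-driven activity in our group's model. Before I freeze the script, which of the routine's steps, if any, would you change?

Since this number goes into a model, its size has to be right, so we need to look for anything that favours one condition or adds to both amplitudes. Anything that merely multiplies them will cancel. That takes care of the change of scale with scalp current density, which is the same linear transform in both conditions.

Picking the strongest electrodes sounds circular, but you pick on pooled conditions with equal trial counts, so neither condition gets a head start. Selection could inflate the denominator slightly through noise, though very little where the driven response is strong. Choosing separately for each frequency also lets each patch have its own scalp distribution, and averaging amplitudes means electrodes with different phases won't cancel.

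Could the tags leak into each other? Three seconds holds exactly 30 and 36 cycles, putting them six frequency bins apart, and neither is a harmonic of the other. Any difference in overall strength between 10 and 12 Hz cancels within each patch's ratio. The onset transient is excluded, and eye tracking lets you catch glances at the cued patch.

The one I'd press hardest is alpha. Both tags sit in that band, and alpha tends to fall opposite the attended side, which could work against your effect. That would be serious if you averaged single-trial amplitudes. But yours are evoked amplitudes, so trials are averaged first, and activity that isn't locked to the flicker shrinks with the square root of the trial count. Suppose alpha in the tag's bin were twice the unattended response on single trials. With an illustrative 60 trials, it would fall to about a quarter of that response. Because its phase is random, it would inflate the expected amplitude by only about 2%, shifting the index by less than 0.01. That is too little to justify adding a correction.

So the ratio should be accurate at those six electrodes, but we haven't asked whether attention does its work there. The left patch will probably select right posterior sites, and the right patch left ones. Suppose attending widened each response without raising its summit. We would measure almost nothing, however clean the data.

We can't settle that at the desk. There is experimental evidence, though not much of it, that the attention difference can sit over the hemisphere on the patch's own side, far from the strongest response. Widening is just one untested account of it, and other recordings do show gain on the opposite side. That is reason enough to let your data locate the effect before its size goes into a model.

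I'd replace the strongest-six step with a permutation test on clusters across all 128 channels, comparing attended and unattended trials separately for each tag. Put the difference map next to the response map, since simple gain would give them the same shape. To keep the number from being inflated, hold each participant out while choosing the electrodes used for their ratio. Then average the two patches' indices, and freeze the script with that one change.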